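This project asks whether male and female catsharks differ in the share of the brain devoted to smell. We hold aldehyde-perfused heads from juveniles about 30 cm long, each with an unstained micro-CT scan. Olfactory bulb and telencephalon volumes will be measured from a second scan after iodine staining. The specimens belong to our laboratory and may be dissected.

**Preparation.** Both lenses will come out before staining. Once loaded with iodine, they would harden the beam and could darken nearby brain, shifting the boundaries we trace. Calibration cannot undo that local error. Keeping the head moist, we will make a small limbal incision, divide the lens's ligament and muscle, and withdraw it without traction. Eye cups and braincase will stay undisturbed.

**Staining.** Each head will be stirred at room temperature in 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v), renewed every two days, provisionally for ten days.

**Endpoint.** A pilot head will be imaged identically at each renewal. Staining will end once the slowest target region shows sharp borders, high contrast and a grey-value interquartile range that has begun to fall.

**Quality control.** Because the lens bias has not been quantified, we will align stained and baseline images and look for orbital streaks before tracing.

**Outcomes.** We will compare relative volumes between sexes and give each region's shrinkage as a percentage of its initial width. Brightness will not be interpreted as tissue composition.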